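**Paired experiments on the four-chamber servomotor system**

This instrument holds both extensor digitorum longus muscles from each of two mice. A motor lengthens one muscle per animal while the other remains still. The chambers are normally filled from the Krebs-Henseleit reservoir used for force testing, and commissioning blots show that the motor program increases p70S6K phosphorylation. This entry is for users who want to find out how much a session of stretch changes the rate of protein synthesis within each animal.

1. **Disconnect the reservoir and fill every chamber with high-glucose DMEM (25 mM).** This choice matters most. Krebs-Henseleit can mask the synthesis response even when it contains 25 mM glucose and 1× MEM amino acids. Signaling still responds in it, so the commissioning blots offer no assurance about translation. The helpful component of DMEM has not been identified, so use the whole formulation.
2. **Set optimal length, at roughly 13.5 mN passive tension.** This gives partners the same starting point. Maintain 37 °C and 95% O₂/5% CO₂ for temperature, oxygen and pH control.
3. **Allow 30 minutes of preincubation.** The tissue needs to settle after dissection. Exchange the medium every 30 minutes throughout to replenish nutrients.
4. **Run intermittent 15% stretch for 90 minutes.** Leave the partner at optimal length to provide the baseline.
5. **Label during the last 30 minutes.** Add 2.3 mM phenylalanine to DMEM's existing 0.4 mM, plus 10 µCi/mL ³H-phenylalanine. Retain an aliquot, which converts counts into nanomoles.
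6. **Remove free tracer, which would count as new protein.** Rinse three times in ice-cold PBS, homogenize in 10% trichloroacetic acid, and wash the pellet five or more times.
7. **Dissolve the pellet for counting and protein assay.** Use 0.15 M NaOH for one hour at 55 °C.
8. **Compute A/(B × t).** A is cpm per mg protein, B is medium cpm per nmol phenylalanine, and t is 0.5 hours. Subtract each resting value from its stretched partner's to reduce variation between mice.
9. **Verify an increase in a pilot before booking a full series.** Support for this medium is confined to one laboratory, and a small response in buffer is possible. Repeat the blots on separate pairs in DMEM. Should phosphorylation climb without incorporation, investigate the chamber contents before adding mice or reporting no effect.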